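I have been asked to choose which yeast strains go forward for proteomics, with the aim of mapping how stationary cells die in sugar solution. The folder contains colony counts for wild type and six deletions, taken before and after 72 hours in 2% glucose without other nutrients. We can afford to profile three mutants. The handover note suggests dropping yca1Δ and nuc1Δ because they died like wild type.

Every count comes from 110 mM glucose, about ten times what full killing needs. That excess can conceal nearly three logs of protection, so I could be discarding the most informative mutants. The evidence covers only one background, so I will titrate our wild type and find the lowest dose giving maximal, still countable killing, probably around 10 mM. Then I will rerun all six there and at 110 mM, comparing log10(mutant survival / wild-type survival) between doses with confidence intervals. The shortlist must wait until I have both.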